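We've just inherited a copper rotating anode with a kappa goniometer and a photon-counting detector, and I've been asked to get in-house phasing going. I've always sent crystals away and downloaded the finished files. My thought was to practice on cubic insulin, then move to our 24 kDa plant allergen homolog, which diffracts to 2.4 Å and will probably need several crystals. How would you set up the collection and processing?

Start with sulfur SAD on insulin at 100 K. Collect 360° in 0.2° frames at each of three or four kappa settings, aiming for 40-fold multiplicity and keeping exposures short enough to limit decay.

Process with XDS, using FRIEDEL'S_LAW=FALSE, and scale in XSCALE. Cubic insulin has two indexing choices, so use one sweep as the reference. Run SHELXC/D/E through HKL2MAP, seeking six sulfurs, or three disulfide peaks at lower resolution, and test both hands.

For the allergen, 2.4 Å is marginal for sulfur. Aim for at least 100-fold multiplicity from identically cryoprotected crystals, merge all whose cells and intensities reasonably agree, and search at 3 to 4 Å. Small scaling errors can bury a 1% signal, so if it looks weak, try phenix.scale_and_merge on the unmerged data and compare anomalous correlations before dropping crystals or collecting more.

A 30 second soak in cryoprotectant containing 0.5 M sodium iodide is a better bet, since iodine scatters anomalously about twelve times more strongly. If you just need the structure, try molecular replacement with an AlphaFold model first.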